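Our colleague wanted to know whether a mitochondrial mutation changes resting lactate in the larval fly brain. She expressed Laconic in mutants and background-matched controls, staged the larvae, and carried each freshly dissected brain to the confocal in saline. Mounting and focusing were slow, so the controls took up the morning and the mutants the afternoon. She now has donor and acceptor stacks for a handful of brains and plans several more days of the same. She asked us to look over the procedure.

Her schedule confounds genotype with time of day and larval age. She accepted it because she assumed that fixation would erase the signal. In adult fly brains, however, relative resting differences remain readable after brief cold fixation, possibly because the sensor's conformation is preserved. She could collect both genotypes together and image afterward.

The evidence is limited to adult mushroom bodies, so she must first validate larval tissue. She should bathe fresh brains in 40 mM lactate or PBS alone and process them as below. Lactate should lower YFP/CFP. That shift, compared with the scatter between brains, will guide sample size. Without a shift, a null result is uninterpretable.

1. Dissect matched larvae in PBS, alternating genotypes and keeping the delay before fixation short and equal.
2. Fix in ice-cold 4% paraformaldehyde for one set duration between 30 and 45 minutes.
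3. Rinse and mount everything in the same medium. If slides must wait overnight, keep them dark at 4°C and confirm stability with lactate controls stored alongside.
4. Excite near 458 nm, collect the sensor's own donor and acceptor emission, and correct background by linear unmixing.
5. Calculate R = YFP/CFP separately for each compartment, since pooling can dilute a local effect. Compare genotypes using one value per brain. Higher R means less lactate.
6. Check a compartment where the affected protein is scarce, if there is one. It should not change.
7. Repeat with Pyronic in separate animals. Higher R means less pyruvate, and opposite shifts in the two sensors argue against a shared artifact.

Ldh knockdown in adult mushroom bodies would test her handling. She should expect higher Laconic R and lower Pyronic R in the γ lobes, with no change in the α lobes.

Her conclusion should state only the direction of the difference. Fixed brains will not give her concentrations or flux.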